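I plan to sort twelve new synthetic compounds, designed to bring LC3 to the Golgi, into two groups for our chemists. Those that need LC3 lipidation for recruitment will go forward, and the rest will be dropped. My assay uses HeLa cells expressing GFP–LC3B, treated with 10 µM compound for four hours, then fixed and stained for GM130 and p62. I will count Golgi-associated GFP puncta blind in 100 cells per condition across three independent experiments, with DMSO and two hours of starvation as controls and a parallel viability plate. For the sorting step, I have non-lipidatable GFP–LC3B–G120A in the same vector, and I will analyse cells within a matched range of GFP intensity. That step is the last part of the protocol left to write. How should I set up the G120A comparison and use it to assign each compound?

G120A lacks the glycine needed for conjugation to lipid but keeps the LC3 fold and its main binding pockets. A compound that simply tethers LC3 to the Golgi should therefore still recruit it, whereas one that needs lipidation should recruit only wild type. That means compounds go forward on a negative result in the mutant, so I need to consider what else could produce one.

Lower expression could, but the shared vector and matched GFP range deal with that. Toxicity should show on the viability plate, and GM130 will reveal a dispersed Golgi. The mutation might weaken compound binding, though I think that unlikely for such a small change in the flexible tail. That leaves the cells' own LC3, which is untagged and can still be lipidated. Suppose a compound can recruit either form but favours the lipidated one. Endogenous protein could then fill the available sites and leave G120A diffuse, giving exactly the picture I would expect from a true requirement. This is only a possibility, but ordinary HeLa cells cannot distinguish the two explanations. I need to ask whether recruitment survives when no lipidated LC3 is available.

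I will therefore put each reporter into both parental and ATG5 knockout cells, verifying the loss of lipidation by immunoblot. Dose, timing, starvation controls and blind counting stay as planned. Knockouts accumulate p62 bodies, so I will score Golgi puncta outside those aggregates and subtract a separate DMSO baseline for each line and reporter.

Any compound that recruits both reporters in knockouts is dropped, however diffuse G120A looked in parental cells. I will send forward those that reproducibly recruit the normal reporter in parental cells while the other three combinations stay at baseline.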